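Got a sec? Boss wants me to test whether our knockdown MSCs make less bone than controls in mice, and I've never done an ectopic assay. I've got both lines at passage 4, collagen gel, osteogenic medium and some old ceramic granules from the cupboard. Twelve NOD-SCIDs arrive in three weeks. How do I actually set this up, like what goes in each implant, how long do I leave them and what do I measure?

I'd put cells on ceramic under the back skin for eight weeks, with control on one side and knockdown on the other, so each mouse is its own comparison. The ceramic matters most, as MSCs in collagen alone make little bone. Find out what yours is: you want porous HA/TCP granules, about 0.5 to 1 mm. If they're unidentified, buy fresh ones now, and check that your animal approval covers the procedure.

Use about 2 million cells on 40 mg of sterile granules per implant. Twelve implants per line needs 24 million cells, so start expanding now and aim for 35 million, keeping passages matched. Confirm the knockdown just before surgery. Use ordinary growth medium, since osteogenic priming is optional and could blur your difference, and make sure the control carries a non-targeting construct.

Don't swap the ceramic for gels mineralised in osteogenic medium. Without an inducer such as BMP-2, a gel's mineral can resorb after about five weeks under the skin, leaving nothing to compare. That timing is uncertain for collagen, so you'd need a pilot with weekly CT first.

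On the day, rotate cells and prewetted granules gently for about 90 minutes at 37 °C, spin briefly, remove the medium and bind with just enough neutralised collagen to make a plug. Fibrin also works well. Count the unattached cells, because poorer attachment could masquerade as poorer bone formation.

With anaesthesia, analgesia and an experienced surgeon beside you, place each plug in its own pocket, well away from the incision. Randomise sides, and add cell-free granules in a third pocket in three or four mice. Practise on cadavers first.

At harvest, fix for 24 to 48 hours, decalcify in EDTA and embed in paraffin. Your main readout is bone area as a percentage of total implant area on H&E, scored blind at three to five levels. Average these per implant and compare pairs within mice. MicroCT before decalcification is a useful extra, but struggles to separate bone from ceramic. If the cells are human, a human-specific stain shows whether they survived and made the bone.

The main risk is controls making little bone, so use a proven donor if possible, or extend to twelve weeks.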